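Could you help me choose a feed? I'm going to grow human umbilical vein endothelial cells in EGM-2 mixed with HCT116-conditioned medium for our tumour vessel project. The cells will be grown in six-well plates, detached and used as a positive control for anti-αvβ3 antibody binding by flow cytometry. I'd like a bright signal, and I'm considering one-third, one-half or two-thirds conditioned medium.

Most people would try all three fractions and keep the brightest, and that is the right approach here. Choosing by marker causes trouble when the cells must form perfusable networks in fibrin chips, where one-half or more gives distorted vessels and undependable flow. Your cells go from a plate into a tube, so there is no lumen to keep open.

1. Seed about one million HCT116 cells in 20 mL of DMEM with 10% serum. Collect the medium after five days, spin out the debris and filter it. Freeze aliquots so that one batch covers the work.

2. Plate the endothelial cells at equal density in EGM-2 and let them attach.

3. Feed replicate wells with zero, one-third, one-half and two-thirds conditioned medium. Keep the final supplement concentrations, feeding times and length of exposure the same throughout.

4. Harvest all wells together with a gentle dissociation reagent, since harsh digestion can damage surface proteins. Wash and count the cells.

5. Stain equal numbers on ice with an anti-αvβ3 antibody that you already trust, and add a viability dye. Prepare unstained and isotype controls for each condition.

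6. Acquire the samples with identical instrument settings, gate on live single cells and compare median fluorescence after subtracting background. In plates, expect αvβ3 signal to be nearly three times baseline at one-third and to climb further with dose, although the exact ratio will depend on your readout.

7. Check that the brightest condition supplies enough live cells for your binding tests, and record its medium batch, cell passage and exposure time so that you can repeat it.

Use the fraction that gives the strongest specific staining with a healthy yield, including two-thirds if that comes out best.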